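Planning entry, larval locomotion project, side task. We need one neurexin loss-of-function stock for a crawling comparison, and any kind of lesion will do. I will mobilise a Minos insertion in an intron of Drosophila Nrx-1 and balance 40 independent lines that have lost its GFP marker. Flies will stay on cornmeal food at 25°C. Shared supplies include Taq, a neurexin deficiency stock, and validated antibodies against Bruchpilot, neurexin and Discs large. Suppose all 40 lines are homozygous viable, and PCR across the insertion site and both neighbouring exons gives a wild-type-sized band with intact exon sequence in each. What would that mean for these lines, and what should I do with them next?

Start with the element sitting in its intron. Transposase cuts it out, and the cell repairs the break. Minos usually leaves either the original sequence or a footprint of a few bases, which looks wild-type on a gel and is normally harmless in an intron. Losing GFP therefore tells you that the marker has gone, and forty tidy repairs would be unsurprising.

Next the chromosome is balanced and made homozygous. Survival tells you little, because flies lacking Nrx-1 can reach adulthood. Could the PCR be reading a normal copy and hiding a deletion? That would happen in balanced flies, since a deletion removing a primer site gives no product. In homozygotes there is no normal copy to amplify, so your bands and sequences really do exclude the local deletion you were hoping for.

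Now consider what has never been examined. You have read two exons of a large gene. The element could have landed elsewhere in it and left again, or repair could have produced a rearrangement beyond your primers. Either could spoil the protein while leaving your results normal. Such events should be rare, but any lesion will serve you, and discarding the lines on PCR alone would lose one unnoticed.

The neurexin antibody asks directly whether the protein is made, and you already have both it and the flies. Staining costs a week or two, much less than another round of excisions. Bruchpilot, Discs large and crawling itself would be poorer screens, since unrelated mutations can affect them all.

These are very probably clean excisions with working neurexin, so do not call them mutants. Before discarding them, stain homozygous larval nervous systems from all 40 for neurexin beside wild type. Confirm any loss of staining over the deficiency before using that line for crawling. I expect none will qualify, in which case keep one as a control and request an established null.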